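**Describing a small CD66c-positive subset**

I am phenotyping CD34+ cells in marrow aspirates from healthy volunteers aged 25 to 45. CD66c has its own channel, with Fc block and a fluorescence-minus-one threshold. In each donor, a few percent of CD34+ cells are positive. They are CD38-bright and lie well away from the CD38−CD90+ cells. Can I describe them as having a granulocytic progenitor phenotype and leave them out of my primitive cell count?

**Top answer**

Yes, go ahead. That interpretation becomes unsafe in second-trimester fetal liver, where CD66c, like CD33, extends across much of the CD34+ population and excluding it risks losing stem cells. Your samples are adult marrow, where a small granulocytic tail is the expected pattern, and your plots already place it outside the stem cell region. Keep your current threshold, report the subset as a percentage of CD34+ cells under the label you propose, and count the primitive cells as you normally would.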